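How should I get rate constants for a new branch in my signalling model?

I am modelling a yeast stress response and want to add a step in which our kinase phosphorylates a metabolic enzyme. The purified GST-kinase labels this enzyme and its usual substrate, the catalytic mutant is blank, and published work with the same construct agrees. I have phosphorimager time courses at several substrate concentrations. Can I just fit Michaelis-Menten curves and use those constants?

First find out whether that branch exists for the untagged kinase. A GST-fusion preparation can accept an additional substrate while behaving normally on its usual one, so even an excellent fit could describe a reaction peculiar to your reagent. The catalytic mutant would be blank either way, and papers using that construct could share the artefact. Evidence for this effect comes from one kinase and its frequency is unknown, so test yours.

Cleave GST from half of one preparation, remove the tag and protease, and mock-treat the other half. Confirm cleavage and integrity on a gel, and add a His-tagged version. Run all three against both substrates with matched molarities, times and exposures, within the linear range. For each, calculate:

R = (metabolic enzyme signal − background) / (usual substrate signal − background).

If R is similar throughout, fit your constants and label them as in vitro values. If cleavage removes only the new signal, these data cannot justify the branch. If it removes both signals, suspect damaged enzyme and prepare it again.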